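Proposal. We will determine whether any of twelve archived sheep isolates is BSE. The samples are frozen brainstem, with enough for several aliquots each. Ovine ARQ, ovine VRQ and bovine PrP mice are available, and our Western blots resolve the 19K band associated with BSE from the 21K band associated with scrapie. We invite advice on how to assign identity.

Review. It will be tempting to let one size measurement name the agent after a change of host. Signatures established in a narrow range of material often have other owners elsewhere. In Arctic seawater, supposedly genus-specific diatom primers amplify another genus, whose product passes for a target by size.

Your equivalent is scrapie that yields 19K, which would inflate the BSE count. With goat isolates this is common in bovine PrP mice. Separately, reference goat BSE sometimes yields 21K, and even lines sharing a PrP sequence differ in this. I would suspect both problems in sheep material.

Test each homogenate in all three lines, and record every positive brain as 19K, 21K or mixed. For each line, multiply the fraction positive by a survival score running from 1.00 below 200 days to 0.17 from 600 days. Include sheep BSE and scrapie references to check that only BSE scores lowest in VRQ mice. Then flag isolates with that profile, and report disagreement with the blots as inconclusive.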